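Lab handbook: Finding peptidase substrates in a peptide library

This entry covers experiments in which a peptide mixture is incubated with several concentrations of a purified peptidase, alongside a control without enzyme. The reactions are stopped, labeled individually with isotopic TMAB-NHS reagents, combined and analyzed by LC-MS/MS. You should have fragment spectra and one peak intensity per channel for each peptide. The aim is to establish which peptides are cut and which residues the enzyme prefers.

A low peak alone does not prove cleavage. TMAB-NHS preparations can carry differing amounts of impurities that iodinate Tyr and His and cyanylate Cys. If f is the fraction lost this way, observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control). Step 3 is the main safeguard.

1. Search with TMAB on N-termini and Lys, and allow nontryptic C-termini so that products are found. Include variable Met oxidation. To reveal side products, add Tyr and His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da).

2. Check that tag numbers match free amines, charges suit the sequence, and most major fragments are b or y ions. Misidentified peptides distort the inferred preferences.

3. Exclude every peptide containing Cys, Tyr or His from quantification, whether it falls, rises or stays level. Deleting only the modified forms leaves the error in place, because the unmodified form is what was depleted. Side products can escape detection, hydroxylamine does not undo iodination, and normalization cannot repair losses confined to certain residues. Expect to give up about half of a tryptic library.

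4. Calculate 1 − enzyme intensity / control intensity for the remainder. At the highest dose, use at least 60% for good substrates and 20–60% for weak ones. Require a consistent dose trend, and assess rising peaks separately because they may be products.

5. Change the tag assignments between replicates, since artifacts stay with the tag while cleavage stays with the dose.

6. Label identical untreated aliquots with all tags, and compare ratio scatter in the excluded and retained groups. Not every batch is known to be affected, but relax step 3 only if channels are equal and side products negligible.

7. Report Cys, Tyr and His preferences as untested, because their absence reflects the filter. If they matter, use synthetic substrates, label-free measurements or different labeling chemistry.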